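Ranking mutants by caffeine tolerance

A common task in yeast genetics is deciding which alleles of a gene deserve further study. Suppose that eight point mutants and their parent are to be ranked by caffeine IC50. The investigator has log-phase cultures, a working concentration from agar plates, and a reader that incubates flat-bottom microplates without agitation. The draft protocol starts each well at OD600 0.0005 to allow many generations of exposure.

The ranking depends first on how the cells cover the well floor. Yeast sink and divide where they land, so this inoculum produces isolated microcolonies. The beam crosses different amounts of growth in identical wells, and the scatter passes into every IC50. A thousand founders keep counting error near 3%, but do not prevent this optical error.

Start instead near OD600 0.01 in 200 µL. Combine 100 µL of cells at 0.02, measured in a spectrophotometer, with 100 µL of double-strength caffeine, and pipette gently three to six times. Because these values are not universal, pilot several densities in quadruplicate and keep the lowest giving a smooth lawn and matching curves. Inspect treated wells too.

Prepare ten twofold dilutions, beginning at twice the agar concentration. Take all readings when the untreated parent leaves exponential growth, usually at 16–20 hours, and divide each by that strain's untreated value. Fit y = bottom + (top − bottom)/(1 + 10^((log IC50 − x)H)), where x is log10 concentration and H is the slope, and rank the IC50 values.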